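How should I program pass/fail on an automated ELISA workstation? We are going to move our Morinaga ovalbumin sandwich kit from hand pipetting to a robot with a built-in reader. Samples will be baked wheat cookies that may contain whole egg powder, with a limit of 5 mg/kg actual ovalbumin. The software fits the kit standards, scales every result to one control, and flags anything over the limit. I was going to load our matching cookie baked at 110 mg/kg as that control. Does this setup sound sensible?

Your control is twenty-two times your limit. This kit recovers around four fifths from cookies at that level, but just over a third at a few mg/kg, and a robot doesn't change that. The software would show about half the real trace content.

Make a matching cookie with egg powder premix added before baking, at 5 mg of ovalbumin per kg of finished product. Extract it with every sample set and a blank. Turn off the scaling, and program a pass only for readings below that cookie's by more than the measurement uncertainty.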